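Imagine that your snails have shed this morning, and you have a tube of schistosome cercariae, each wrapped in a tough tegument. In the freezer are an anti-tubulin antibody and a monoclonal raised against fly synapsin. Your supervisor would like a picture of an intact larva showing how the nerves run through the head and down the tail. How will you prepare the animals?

Many of you will want to open that tegument with Proteinase K. But the enzyme also attacks the proteins you hope to see. Synapsin staining suffers, and just five minutes at 2 µg/mL often erases tubulin labeling in nerves. Meanwhile, the flame cell cilia still shine. You conclude that the stain worked, that the nerves must be harder to reach, and that you should digest longer. That makes matters worse.

So leave the enzyme out. Mix your suspension vigorously with an equal volume of 8% formaldehyde in artificial pond water, giving 4%, and fix for two hours. Rinse, then give the larvae twenty minutes in 1% SDS in PBS. Rinse again, block for about two hours, and apply the primary and secondary antibodies for one night each at 4 °C, washing for over two hours between them.

Look for neuropil ringed by nuclei, cords and commissures in the head, and two cords in the tail. The evidence for protease damage is qualitative, so digest a spare aliquot if you want to judge its extent yourself.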